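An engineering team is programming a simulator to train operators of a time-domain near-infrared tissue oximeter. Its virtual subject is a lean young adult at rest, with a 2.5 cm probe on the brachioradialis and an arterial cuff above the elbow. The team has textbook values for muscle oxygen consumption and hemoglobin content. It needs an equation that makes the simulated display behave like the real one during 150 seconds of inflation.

With inflow stopped, metabolism drains stored oxygen. Detected light, however, crosses skin, fat and muscle, and an algorithm converts that mixture into one saturation. The displayed rate r therefore depends on tissue and instrument together. Consumption alone cannot supply it, and deeper sensing need not increase it.

Approximating the decline as linear gives S(t) = S(0) − rt, with r taken from comparable hardware and anatomy. Here r is about 4 points per minute, whereas a clinical continuous-wave display can lose around 11. Thus S(2.5 minutes) ≈ 70 − 10 = 60%. Verify this provisional rate on the real device.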